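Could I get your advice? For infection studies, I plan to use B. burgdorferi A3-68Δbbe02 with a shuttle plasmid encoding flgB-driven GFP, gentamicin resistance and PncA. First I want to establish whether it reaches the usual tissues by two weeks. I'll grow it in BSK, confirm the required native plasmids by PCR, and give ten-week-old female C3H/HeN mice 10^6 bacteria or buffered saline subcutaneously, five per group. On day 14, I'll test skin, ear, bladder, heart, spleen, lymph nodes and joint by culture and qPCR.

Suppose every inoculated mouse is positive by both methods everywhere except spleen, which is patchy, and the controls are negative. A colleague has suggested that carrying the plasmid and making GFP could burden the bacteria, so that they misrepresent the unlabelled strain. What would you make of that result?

This background is useful because disrupting bbe02 makes transformation easier while keeping lp25, which the bacteria need in mice, and your PCR will confirm the other required plasmids. After subcutaneous injection, infectious spirochaetes multiply locally and spread to distant skin, heart, bladder and joints within roughly two weeks. Culture shows that they are alive there, and qPCR independently detects their DNA.

Now, could the plasmid or GFP impose a cost? A small one is possible. To change your answer, though, it would have to keep the bacteria from reaching tissues by day 14. A burden pushes towards negative samples, and you have live organisms at all the usual sites in five of five mice, with clean controls. It couldn't have created those positives.

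That leaves the spleen. Might that be a sign of weakness? Unlabelled B. burgdorferi also favours connective tissue and is recovered inconsistently from spleen, so patchiness there is what I'd expect anyway. A seriously impaired strain should be missing from some ears, hearts or joints as well. Claiming identical growth rates or infectious doses would take a comparison with the parent, but your question doesn't depend on either.

So I'd take the result at face value. At a dose of 10^6, your reporter strain infects C3H/HeN mice and reaches the usual tissues by two weeks, and you can go ahead with it under those conditions.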